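When a dated evolutionary tree fails its statistical checks, a hasty reader blames the molecular clock. Yet the clock may be sound. If the root was chosen by a preliminary regression and then locked in the wrong place, branch durations must stretch or shrink until they conflict with their mutation counts.

Gene-knockdown screens offer a second case. Dividing each strain's log change in abundance by the generations elapsed assumes that the two are proportional. Where the relation bends, possibly because counts hit a floor, screens of unequal length yield false differences between conditions. In both cases, an untested choice reappears as a finding.

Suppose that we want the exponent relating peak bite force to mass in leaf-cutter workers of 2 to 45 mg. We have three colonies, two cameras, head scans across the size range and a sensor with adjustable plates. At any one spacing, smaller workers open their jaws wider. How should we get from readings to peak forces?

The conversion needs an optimal opening angle, and it is tempting to settle on one for everybody. Like the root, it would be locked before the final fit. Like division by generations, it would impose one rule on unlike groups. Any error that varies with size would pass into the exponent.

Analogy cannot give the sign. Evidence from one leaf-cutter species suggests an optimum near 65° in the smallest workers and 50° in the largest. Small ants may therefore be closer to their peak despite gaping wider, and a shared curve can flatten a slope that ought to steepen.

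Estimate the optimum by size class before correcting. Test at least eight ants per class over varied spacings, standardise for bite direction and leverage, and fit each class's curve using its own anatomy. Divide each force by the fraction of peak predicted at its angle, then regress log force on log mass.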